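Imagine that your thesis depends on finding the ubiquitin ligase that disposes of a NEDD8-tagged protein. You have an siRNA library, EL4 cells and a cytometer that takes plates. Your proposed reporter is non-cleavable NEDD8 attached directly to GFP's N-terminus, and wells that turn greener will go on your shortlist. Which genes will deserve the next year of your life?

You might never see them. In these cells, that fusion glows so weakly that protein can double without detectable brightening. So change the reporter before opening the library. Insert SIINFEKL at the junction: degradation stays fast, and blocking ubiquitination with MLN7243 now gives far more signal.

Next, using that drug, measure added fluorescence per added protein by flow and blot. Compare with a trusted unstable GFP that requires ubiquitination. Start screening when intact reporter accumulates with a comparable ratio, and blot any negative candidate before you cross it off.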